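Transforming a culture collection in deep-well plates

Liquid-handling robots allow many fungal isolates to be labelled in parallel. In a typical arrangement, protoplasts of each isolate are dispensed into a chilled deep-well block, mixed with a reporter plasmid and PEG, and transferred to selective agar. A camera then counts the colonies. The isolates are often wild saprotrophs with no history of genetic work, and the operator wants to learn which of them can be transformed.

Most operators would first fill one reservoir with standard sorbitol buffer and use it throughout. An empty plate may then reflect only a mismatch between isolate and sugar, which can cut yield by well over tenfold. Choosing the sugar by regeneration is no safeguard, since the best one for regrowth may barely support transformation.

Instead, allot each isolate 27 wells, covering three sugars and three PEG4000 levels in triplicate. Use mannitol, sorbitol and sucrose at 200 g/L in 50 mM CaCl₂ and 50 mM Tris-HCl (pH 8.0), and prepare 20%, 40% and 60% PEG in each. The full grid matters because either factor, set wrongly, masks the other. Extra wells with 1.10 M sucrose provide an equimolar comparison. Keep protoplast number, DNA and agar uniform, and rank conditions by transformants recovered.

Mannitol at this strength is close to saturation and may block tips. Dissolve it with heat and inspect the reservoirs, but retain it. It is the first choice for Ilyonectria, on slender evidence, and a candidate for the grid to test elsewhere.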